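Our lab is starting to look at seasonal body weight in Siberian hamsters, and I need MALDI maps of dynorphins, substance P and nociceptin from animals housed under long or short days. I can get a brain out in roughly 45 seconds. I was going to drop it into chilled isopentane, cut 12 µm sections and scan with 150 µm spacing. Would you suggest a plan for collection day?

Add a heating step ahead of the isopentane. However fast you dissect, cold only stalls the enzymes that break down these peptides, and you could miss nociceptin altogether.

Preheat a conductive tissue stabilizer to 95 °C. Insert the intact, unfrozen brain, evacuate the holder, and start the structure-preserving setting 60 seconds after decapitation for every hamster. Once the full cycle ends, freeze it and transfer it to −80 °C. Your spacing tolerates the mild flattening. Many intact peptides should be severalfold stronger, though that expectation comes from rats, so verify it against a few unheated hamster brains.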